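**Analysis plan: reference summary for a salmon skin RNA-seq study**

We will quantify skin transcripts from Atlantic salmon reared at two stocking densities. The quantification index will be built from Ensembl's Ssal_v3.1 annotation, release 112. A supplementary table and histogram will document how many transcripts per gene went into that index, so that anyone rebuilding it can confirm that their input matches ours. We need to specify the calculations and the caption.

The natural first choice is to count the transcripts under each gene and report the mean, median and range as exact values. That choice is correct for this supplement.

Counts in this annotation stop at ten per gene. This causes trouble when they stand in for the number of isoforms that genes produce, as in a comparison of splicing complexity between gene sets. Such work calls for inspecting the unfiltered annotation, reading ten as "ten or more", and giving the fraction of each set at that value. Our supplement, however, describes the contents of an index. A gene represented by ten sequences has exactly ten in the index, whatever else the fish may transcribe.

We will proceed as follows.

1. We will record the assembly, release, input file names and checksums, together with the indexing software version and options.
2. We will export the transcript identifiers retained in the finished index, leaving out any decoy sequences. We will note any duplicate sequences removed during indexing.
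3. We will map each identifier to its gene using the GTF from the same release, and resolve unmatched identifiers before counting.
4. We will count distinct transcripts for each gene and confirm that these counts sum to the number of indexed transcripts.
5. We will report total genes, total transcripts, the median and the range. The mean will be indexed transcripts divided by indexed genes.
6. We will draw one histogram bar per integer and label the bar at ten simply "10". The caption will read, "Bars show the number of transcripts per gene included in the quantification index."

An open-ended last bin would misdescribe the file, and removing genes at ten would prevent readers from matching our totals. We will therefore include all indexed genes and publish the ordinary summaries as exact.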